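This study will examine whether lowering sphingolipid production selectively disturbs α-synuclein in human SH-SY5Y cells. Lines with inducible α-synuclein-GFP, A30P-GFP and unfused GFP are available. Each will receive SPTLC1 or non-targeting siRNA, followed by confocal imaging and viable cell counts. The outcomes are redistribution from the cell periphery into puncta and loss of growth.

We will first add a line expressing GFP with a C-terminal Ras membrane anchor and make it the primary comparator. It will share the other lines' vector and promoter. Before knockdown, it must reach the plasma membrane, leave growth intact and approximate α-synuclein's abundance.

This comparator is necessary because, in yeast, impaired sphingolipid synthesis sends otherwise innocuous anchored GFP into puncta and can make it toxic, while soluble GFP is spared. Comparisons with unfused GFP or weakly binding A30P could therefore make a general defect appear selective. Whether human cells behave this way is uncertain, and the added line will test it.

All four lines will receive both siRNAs under conditions in which unfused GFP cells grow well. For each line, we will calculate R as the viable count after knockdown divided by the count after non-targeting siRNA. The primary contrast will be R for α-synuclein divided by R for anchored GFP. If both lines decline, a contrast near one will be reported as a general defect, and one clearly below one as possible selectivity. Puncta will be analyzed separately against the same comparator, since they need not imply toxicity.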